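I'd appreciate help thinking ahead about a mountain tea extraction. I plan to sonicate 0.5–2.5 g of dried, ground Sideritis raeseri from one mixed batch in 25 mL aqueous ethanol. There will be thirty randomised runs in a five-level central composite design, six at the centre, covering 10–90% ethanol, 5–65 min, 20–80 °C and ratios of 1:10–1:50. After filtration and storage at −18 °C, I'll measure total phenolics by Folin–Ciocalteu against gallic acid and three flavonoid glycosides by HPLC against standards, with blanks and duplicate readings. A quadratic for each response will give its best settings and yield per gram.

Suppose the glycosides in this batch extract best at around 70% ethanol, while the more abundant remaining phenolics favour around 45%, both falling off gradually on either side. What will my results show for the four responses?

The three glycosides will each show a broad optimum near 70% ethanol, while total phenolics will peak lower, at roughly 50%. You should get three similar HPLC response surfaces and one Folin–Ciocalteu surface shifted towards water.

HPLC measures each glycoside separately, so each follows its own solvent preference. Folin–Ciocalteu adds up the reducing capacity of the whole extract, including the glycosides. The sum of two broad, overlapping curves peaks between them, nearer the larger contributor, so the more abundant phenolics will hold the total close to 45%, with the glycosides pulling it up a little. Total yield, in mg gallic acid equivalents per gram, should exceed any single glycoside's yield, although the two measures aren't directly interchangeable.

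Thirty runs may sound thin for four factors, but each quadratic has 15 coefficients, leaving 15 residual degrees of freedom, five for pure error and ten for lack of fit. The fit would mislead you if the response had a sharp peak or cliff, or if noise rivalled the ethanol effect. Here the curves are gradual, the material is one mixed batch, and moving from 10% to 90% ethanol should change yields far more than replicate scatter does. With the usual levels of 10, 30, 50, 70 and 90%, both optima are bracketed. The fitted peaks may be off by several percentage points, but that costs little yield on a broad maximum and won't erase a gap of roughly 20 points.

The best time, temperature and ratio will come from the fits, since they don't follow from the solvent preferences alone. For the solvent, use about 70% ethanol for the glycosides or about 50% for total phenolics. If one extract must serve both purposes, around 60% should sacrifice only a little of each.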